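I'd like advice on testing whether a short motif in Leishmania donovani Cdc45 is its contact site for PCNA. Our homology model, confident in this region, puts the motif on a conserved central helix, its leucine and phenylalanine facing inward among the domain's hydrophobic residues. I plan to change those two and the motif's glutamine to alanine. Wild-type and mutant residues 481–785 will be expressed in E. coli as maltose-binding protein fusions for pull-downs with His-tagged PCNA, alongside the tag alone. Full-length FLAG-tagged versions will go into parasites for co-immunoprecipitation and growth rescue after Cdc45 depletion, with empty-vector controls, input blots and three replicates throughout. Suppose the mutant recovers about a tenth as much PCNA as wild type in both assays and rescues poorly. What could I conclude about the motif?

The leucine and phenylalanine point into the hydrophobic core, and that changes what this mutant can tell you. In a conventional PCNA-binding motif, the hydrophobic residues must be exposed to plug into a pocket on PCNA, usually from a flexible tail or loop. Yours appear to be holding a conserved central helix in place. Replacing both with alanine would leave a sizeable cavity, costing roughly several kcal/mol, which is comparable to the entire stability of many domains. With the model confident here, misfolding is a likely outcome.

A damaged domain would give exactly your result: weak binding in both assays and poor rescue, even if PCNA binds somewhere else. The assays agree without settling the matter because they share the same mutation. Input blots show that protein is present, but not that it is folded, and maltose-binding protein is good at keeping misfolded partners soluble. The tag-only and empty-vector controls address background. Poor rescue is especially ambiguous because Cdc45 must also assemble with MCM and GINS to form the replicative helicase.

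You could conclude that these residues, taken together, are needed for normal PCNA association and Cdc45 function. You could not conclude that the motif contacts PCNA, or that losing this interaction causes the growth defect.

I would mutate the motif's outward-facing residues instead, including the glutamine alone if it is exposed. Compare each mutant and the triple with wild type by size-exclusion chromatography and by circular dichroism or thermal unfolding, after removing the fusion tag. In parasites, check that they still recover MCM and GINS. A mutant that folds and assembles normally but loses PCNA would support a contact site, and crosslinking could then locate it directly. If only the core substitutions disrupt binding, the motif is more probably structural, and I would look for the contact elsewhere on the surface.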